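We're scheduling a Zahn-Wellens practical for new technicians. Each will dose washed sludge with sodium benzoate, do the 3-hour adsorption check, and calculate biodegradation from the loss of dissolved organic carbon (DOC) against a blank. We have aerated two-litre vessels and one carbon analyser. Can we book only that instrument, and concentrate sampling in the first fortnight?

Your booking assumes that one overall change represents one process. That fails when another contributes appreciably, as when swelling probably adds to a dividing cell's weight gain and exaggerates its biosynthesis. In this test, polymers can pass the 3-hour check and then shed fragments that probably sorb, making DOC loss overstate biodegradation.

That requires material that lingers on sludge or glass. Benzoate is a simple, soluble reference compound that sludge readily consumes, and it passes by either carbon removal or oxygen uptake.

So yes, book just the analyser. Sample at the start, at 3 hours, daily for the first few days, and then twice weekly. Subtract the blank DOC and calculate the percentage loss as usual.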